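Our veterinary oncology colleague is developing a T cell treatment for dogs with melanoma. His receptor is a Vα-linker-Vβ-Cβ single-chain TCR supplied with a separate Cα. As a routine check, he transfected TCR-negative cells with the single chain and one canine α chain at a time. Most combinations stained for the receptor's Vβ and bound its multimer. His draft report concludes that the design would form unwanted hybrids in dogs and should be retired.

Retirement is premature. An α chain with nowhere else to go will usually rescue this format. In an engineered dog T cell, it would face β chains that capture it and Cα that competes for the construct, so the signal could be several times smaller.

He should repeat the transfections with a nonparental full-length canine β from another Vβ family, then with Cα, then with both. The construct alone sets background, and the construct with only Cα shows intended assembly. Its Vβ reports mispairing only where Cα is absent. With Cα present, he should ask how much multimer binding survives.

His current binding could also reflect mere borrowing of a constant domain. To detect actual Vα replacement, he needs a CDR3α point mutant that still assembles with Cα but no longer binds. Any binding regained with intact parental α shows replacement. He should decide on what remains under competition and in primary canine T cells, relative to mutant plus Cα.

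Support for this approach is thin and does not cover dogs, so he needs his own replicates.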